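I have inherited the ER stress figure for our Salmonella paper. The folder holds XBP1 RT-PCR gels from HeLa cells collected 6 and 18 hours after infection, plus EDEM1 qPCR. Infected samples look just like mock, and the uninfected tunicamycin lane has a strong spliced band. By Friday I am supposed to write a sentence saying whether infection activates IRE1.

A spliced band needs both cutting by IRE1 and joining by RTCB. Infection can deplete RTCB while phosphorylated IRE1 still signals to JNK, so for now my sentence must say "undetermined". EDEM1 merely follows spliced XBP1.

I need lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours. I'll divide phospho-Ser724/total IRE1 by the time-matched mock ratio, blot RTCB, and see whether IRE1 knockdown prevents JNK phosphorylation. Reproducibly increased IRE1 phosphorylation will count as activation, with splicing scored separately. Labs disagree about this mismatch, so I must test it in our cells.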